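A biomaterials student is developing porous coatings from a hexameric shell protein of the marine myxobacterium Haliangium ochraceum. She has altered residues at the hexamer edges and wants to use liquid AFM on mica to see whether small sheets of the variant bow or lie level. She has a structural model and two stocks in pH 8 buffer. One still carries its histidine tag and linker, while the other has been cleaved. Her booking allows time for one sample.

Question 1: Which stock should she choose, and why?

She should choose the tagged one. Although the cleaved protein seems more natural, it may fail to adsorb to negatively charged mica. Forcing it down with magnesium and extra protein can produce level sheets that hide any bowing. Flexible cationic tags probably act as short tethers that allow bending.

Question 2: How should she prepare the sample?

Histidines are almost uncharged at pH 8, so she should move the protein to pH 6.5 without divalent ions. She should apply 50–100 ng and watch for up to an hour for scattered islands. If nothing lands, her next move is pH 6.0 or a slightly larger dose.

Question 3: What would count as evidence of bowing?

Isolated patches should stand a little taller than her model, suggesting tethering, and show curved profiles with relief well under one protein thickness. Their slope is arctan(rim rise / horizontal distance). The approach has a narrow evidence base, so she should later check that the shape persists with a different linker.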